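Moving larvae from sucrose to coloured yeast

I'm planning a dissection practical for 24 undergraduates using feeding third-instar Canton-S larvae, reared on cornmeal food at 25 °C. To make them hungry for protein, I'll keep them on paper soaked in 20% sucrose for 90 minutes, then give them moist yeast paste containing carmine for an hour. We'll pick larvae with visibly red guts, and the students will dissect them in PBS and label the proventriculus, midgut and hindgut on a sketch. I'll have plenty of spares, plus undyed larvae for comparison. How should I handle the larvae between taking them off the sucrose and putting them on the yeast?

The main thing that comes across with the larvae is a sticky film of sucrose, so the question is whether that, or the handling needed to remove it, could stop them eating. A trace of sugar will not put them off yeast or affect the carmine, which simply travels through the gut with the food. Rinsing is mostly a convenience that makes them easier to separate and move.

You might wonder whether 20% sucrose leaves them dehydrated enough to need a recovery period. Ninety minutes on wet paper is mild treatment for third instars, whose cuticle limits water loss, and moist yeast supplies water as soon as they start feeding. A few older larvae may begin wandering and never take a proper meal, but you are starting with feeding animals, choosing the visibly red ones and keeping spares, so that will not leave anyone without a specimen.

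The other way this could disappoint is if the dye has not reached the hindgut in every larva after an hour. That would matter for measuring transit, but your students only have to recognise anatomy. The proventriculus is the distinct bulb at the front of the midgut, and the Malpighian tubules join where midgut meets hindgut, whether or not the contents there are red. Nothing about such a short spell on sugar will alter those landmarks.

So just lift the larvae off with a soft, wet paintbrush, swish them for a few seconds in room-temperature water, touch them onto tissue to shed the excess and put them straight on the yeast paste. There is no need for a rest or any further starvation between the two. Start your hour when they reach the food, then pick out the reddest for dissection. I would be very surprised if that did not give you plenty of good larvae for all 24 students.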